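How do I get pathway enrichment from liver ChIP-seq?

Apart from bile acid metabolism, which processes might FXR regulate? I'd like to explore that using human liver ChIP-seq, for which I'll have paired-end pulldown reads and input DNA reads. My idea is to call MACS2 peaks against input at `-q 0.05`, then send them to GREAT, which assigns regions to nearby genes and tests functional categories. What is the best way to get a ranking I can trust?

Settle the peak list first, because every pathway score depends on it. Using input is no assurance of quality: MACS2 calls about eight times as many peaks with it as without it in one human liver FXR dataset at that threshold. How much of such a surplus is real binding is unresolved, and noise would pull unrelated genes into your analysis.

Repeat your call without `-c`, using `-f BAMPE` and identical settings in both runs. Remove blacklisted regions and pick out positions unique to the input run. If there aren't many, carry on with that run.

If there are lots, look at input depth and ask whether they contain FXR's motif clearly more often than random regions matched for size and GC content. If so, keep them. If they're mostly flat and lack that enrichment, first try a better control, or the no-control list after deleting peaks where input also piles up. Take the substitute if known targets remain and its motif content and profiles are better.

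Then submit the chosen list to GREAT and rank categories by adjusted significance, reporting fold enrichment alongside.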